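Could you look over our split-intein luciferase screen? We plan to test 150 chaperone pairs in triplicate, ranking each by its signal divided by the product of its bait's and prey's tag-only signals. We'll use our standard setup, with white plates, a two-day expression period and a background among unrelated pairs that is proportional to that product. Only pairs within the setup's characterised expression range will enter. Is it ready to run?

The part I paused over was the division, because it uses one measurement to cancel the unwanted part of another. That works only when the two grow at the same rate. If the divisor grows faster, samples are penalised just for having a large one.

This can happen in split-intein screens. Background may climb much more slowly than the tag-only product, so division buries well-expressed interactors, and pairs must instead be scored by their height above a log-log line fitted to dozens of negatives.

Your background, however, is proportional to the product throughout the range you'll use. That line would have a slope of one, and height above it would give the same order as your ratio. Go ahead, and divide as planned.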